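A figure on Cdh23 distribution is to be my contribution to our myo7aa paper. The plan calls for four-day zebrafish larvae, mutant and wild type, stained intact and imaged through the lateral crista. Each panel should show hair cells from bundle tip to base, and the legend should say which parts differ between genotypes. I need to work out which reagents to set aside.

My first instinct is the green fluorescent secondary in the fridge, but what would the wild-type panel show? It would have labelled bundles above empty cell bodies. So would the mutant panel, and I'd write that the distribution is unchanged.

That legend would be wrong. Normal cell bodies hold Cdh23 that a conjugated secondary can't detect, and staining of this pool falls drastically in the mutant. I have to make it visible in wild type before its absence can mean anything.

So I need three reagents working together. After overnight primary at 1:500, half what the plain stain takes, comes overnight biotinylated secondary at 1:250, both at 4°C. Next is avidin-biotin-peroxidase, made by premixing Vectastain Elite A and B at 1:100 each for 20 minutes and applied for 25. Last is fluorescent tyramide at 1:50 for 20 minutes. Washes separate the stages.

Both genotypes get exactly the same development. I'll make the figure from amplified specimens and describe bundle and body staining separately, with no claim about fold change.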